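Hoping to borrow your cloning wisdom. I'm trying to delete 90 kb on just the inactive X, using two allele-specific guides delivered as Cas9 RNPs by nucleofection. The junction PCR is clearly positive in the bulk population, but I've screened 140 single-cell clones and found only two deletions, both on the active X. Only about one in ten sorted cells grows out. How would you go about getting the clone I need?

I'd check that your guides really target the inactive X before screening more. Sequence the bulk junction product across a retained SNP, and confirm which allele is silent using cDNA.

- If junctions are mostly from the active X, the phasing may be reversed or the guides may not discriminate. Redesign around SNPs that destroy the active allele's PAM.
- If inactive X junctions are present, they are probably rare because heterochromatin cuts poorly. Measure their frequency by ddPCR, nucleofect two or three times, and try a short bridging oligo.

Then plate pools of about 10 to 20 surviving cells, screen by allele-specific junction PCR, and subclone positives in 50% conditioned medium. If that fails, insert a removable selection cassette. Confirm that final clones retain both Xs and have an intact active allele.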